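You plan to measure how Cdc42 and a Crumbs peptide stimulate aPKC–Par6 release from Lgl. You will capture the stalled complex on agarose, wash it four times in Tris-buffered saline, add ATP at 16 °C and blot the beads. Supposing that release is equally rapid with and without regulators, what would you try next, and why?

Model answer: The complex is isolated before it is tested. Isolation can shed fragile components while sturdy ones remain, much as a protein visible in yeast stress foci can be missing from the pellet, probably detached during lysis. Here the proteins remain, but bound ADP is probably lost. ATP then skips the slow ADP departure that the regulators appear to accelerate, making them seem inactive.

I would restore the stalled state with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. I would then add regulators, immediately followed by 100 µM ATP, and sample over 15 minutes at 16 °C. ATP alone should now release little, and ATP with both regulators nearly everything.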